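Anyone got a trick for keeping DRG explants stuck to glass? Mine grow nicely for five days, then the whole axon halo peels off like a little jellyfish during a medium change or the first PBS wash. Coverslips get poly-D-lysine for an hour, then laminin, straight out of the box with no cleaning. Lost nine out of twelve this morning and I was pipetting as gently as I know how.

Clean the glass first, since poly-D-lysine sticks poorly to untreated coverslips and the halo pulls off as axon tension builds.

- Soak coverslips overnight in 1 M HCl, rinse thoroughly in water and sterilize in ethanol. Plasma cleaning also works.
- Coat overnight with 0.1 mg/mL poly-D-lysine in borate buffer, pH 8.5. Rinse three times, then add 10 µg/mL laminin for two hours at 37°C, without letting it dry.
- Change only half the medium, so the meniscus never crosses the axons.
- Skip the first PBS wash. Add an equal volume of warm 8% PFA in PBS to the medium for 15 minutes, which may also save your remaining three.

If they still lift, try 0.1% polyethyleneimine under the laminin, or thin Matrigel, or fix a day earlier.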